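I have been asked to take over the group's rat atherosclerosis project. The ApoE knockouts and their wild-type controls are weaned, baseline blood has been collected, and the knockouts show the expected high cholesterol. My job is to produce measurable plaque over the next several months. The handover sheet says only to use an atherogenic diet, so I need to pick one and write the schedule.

Rats without ApoE clear lipoproteins poorly, so a feed that controls handle for months may overwhelm them in days. That rules out the Paigen mix with around 21% fat, 1.25% cholesterol and 0.5% cholic acid. I could lose every knockout by the end of week two, apparently to fluid in the lungs, and probably just find them dead.

Would chow do? It should give mild root lesions at six months old. If we need more, I will try a cholate-free Western diet in a few knockouts for a month or longer while the others wait on chow. I cannot count on easing them onto it for protection.

From day one, I will look at breathing and activity twice daily. I will repeat lipids around day five and then weekly, pulling the feed if they keep soaring. Labored breathing means euthanasia. Any casualty gets a prompt necropsy with frozen sections, and edema or emboli disqualify the diet.

The evidence is thin and labs disagree, so I need this check in our rats. Even if they pass, I will keep monitoring and retain chow groups.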